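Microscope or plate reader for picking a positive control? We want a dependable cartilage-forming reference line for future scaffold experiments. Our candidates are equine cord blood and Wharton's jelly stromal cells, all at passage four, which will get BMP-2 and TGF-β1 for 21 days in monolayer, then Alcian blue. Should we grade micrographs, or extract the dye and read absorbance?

Best answer: Unequal culture age would be most people's worry, but your passages match.

I would hesitate over reducing a whole well to one number. When several things feed a signal, crediting it all to one flatters the samples that have least of it. Body scans can hide the leanness of germ-free mice in this way, apparently scoring their bulky gut contents as fat.

Your extra contributor is the cells themselves. Lines that make little cartilage in 3D can stain about as strongly as good ones, but internally, so absorbance could hand you a positive control that fails.

Use the micrographs, and judge location before amount. Stain at pH 1, then photograph coded wells at 10× and 20× in brightfield and phase contrast. Count only blue extending between and beyond cells, reproducibly above uninduced controls. Confirm your choice with safranin O and type II collagen after 28 days in 3D.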